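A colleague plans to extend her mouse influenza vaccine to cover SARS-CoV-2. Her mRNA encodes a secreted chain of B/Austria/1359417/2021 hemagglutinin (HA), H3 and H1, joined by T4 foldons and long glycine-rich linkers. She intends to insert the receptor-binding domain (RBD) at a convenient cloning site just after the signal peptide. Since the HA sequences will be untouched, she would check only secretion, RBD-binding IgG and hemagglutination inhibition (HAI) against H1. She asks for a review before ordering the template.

The insertion site should change. An RBD placed ahead of a B–H3–H1 chain lowers mouse HAI titers against both B and H3, despite the foldons and long linkers. H1 is spared, so her one HAI assay would miss the damage. B HA may need a free N-terminus, though that alone wouldn't account for H3. Masked heads or faulty assembly are also possible. She can fix the design without settling the cause.

1. Keep B HA directly after the signal peptide and move the RBD to the C-terminus. The order B–H3–H1–RBD, with the same foldons and linkers, avoids both losses.
2. Formulate the mRNA in lipid nanoparticles and give mice 12 µg on days 0 and 21. Give a reference group 6 µg of the original HA-only fusion mRNA.
3. Measure day 35 HAI separately against B, H3 and H1. She should expect comparable titers in the two groups, but every component needs retesting, because an addition changes a protein's free ends, junctions and neighbors.
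4. Measure RBD-binding IgG. It appears similar with the RBD at either end, although binding does not establish protection against SARS-CoV-2.

She could also leave the HA chain alone and mix 6 µg of its mRNA with 6 µg of an mRNA encoding two linked RBDs. That preserves HAI and may give more RBD-binding IgG, but she would have a second mRNA to make and test.

If she ever needs a different order, she should compare it with the B-first version for secretion, assembly and binding of conformation-sensitive antibodies. If those match, she still needs day 35 HAI against every strain, since cell assays can't be assumed to predict the loss. She should keep that order only if she can exclude a meaningful drop.

A convenient cloning site doesn't justify that work. She should order B–H3–H1–RBD.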